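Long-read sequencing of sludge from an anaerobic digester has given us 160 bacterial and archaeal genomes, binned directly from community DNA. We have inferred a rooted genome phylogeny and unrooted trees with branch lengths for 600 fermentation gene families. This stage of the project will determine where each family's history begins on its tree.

Initial roots will come from minimal ancestor deviation (MAD), minimizing the root mean square of 2d(a,i)/d(i,j) − 1, where d is path length and a is the ancestor of each leaf pair i, j. Reconciling these trees with the genome phylogeny will give transfers per leaf. Up to about 0.05 (0.1 for nearly error-free trees), we will reroot by parsimony at loss/duplication/transfer costs of 1/2/5, which outperforms 1/2/3 even when transfer is frequent. Elsewhere MAD roots will stand, because tree error misleads even tuned reconciliation and heavy transfer pulls its roots tipward.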